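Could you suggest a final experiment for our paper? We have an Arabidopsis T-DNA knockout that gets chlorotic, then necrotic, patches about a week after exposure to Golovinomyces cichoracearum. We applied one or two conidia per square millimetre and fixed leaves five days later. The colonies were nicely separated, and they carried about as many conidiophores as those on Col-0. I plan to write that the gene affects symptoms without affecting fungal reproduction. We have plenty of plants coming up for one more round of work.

Hold that conclusion until you have tested a heavy inoculation with a later harvest. Powdery mildew feeds on living cells, and you fixed your leaves before they began dying. Spore density can also govern how soon and how extensively lesions form, so your light dose may have concealed resistance.

1. Inoculate knockout and Col-0 together, at about three weeks old, with **roughly 100 conidia/mm²**. Place agar-coated coverslips among the pots to verify the dose. Set aside uninoculated plants to confirm that they stay free of lesions.
2. Record when lesions appear and **harvest on day seven**. If a pilot at this dose shows different timing from an onset around day four, harvest about three days after onset. Take at least ten leaves per genotype from separate plants.
3. Photograph the leaves and measure their green, yellow and brown fractions, then stain with trypan blue.
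4. Count mature conidiophores in five random fields of about 0.16 mm² per leaf. Keep necrotic and empty fields, because skipping them would inflate the count.
5. Since colonies will overlap, calculate **conidiophores/mm² = total count ÷ (number of fields × field area)**. Use plants as replicates and repeat with an independent inoculation.
6. Alongside this, inoculate at about 1 conidium/mm². Follow hyphal length through day four and count conidiophores per colony on day five. This remains the right test for early resistance.

If early growth is normal but late sporulation falls, you have evidence for late-acting resistance, though no proof that necrosis causes it. Accept a negative result only if lesions were present well before harvest.

The settings derive from one mutant, and density's contribution apart from timing and scoring unit is uncertain. To resolve that in your knockout, score 1, 20 and 100 conidia/mm² by area on both days five and seven, comparing genotypes within each condition.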